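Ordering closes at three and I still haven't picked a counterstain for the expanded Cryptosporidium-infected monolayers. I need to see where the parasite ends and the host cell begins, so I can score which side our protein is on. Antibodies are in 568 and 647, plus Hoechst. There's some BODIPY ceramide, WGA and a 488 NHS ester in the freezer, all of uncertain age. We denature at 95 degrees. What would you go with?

I'd go with the 488 NHS ester and order a fresh vial today, preferably DyLight 488, though Alexa Fluor 488 or ATTO 488 will do. It fits your free channel, works after 95 °C denaturation and shows the protein-dense band at the host-parasite interface, which is your most useful landmark. Old ester may have hydrolysed, particularly if stored in solution.

1. Finish the antibodies, then wash into plain PBS, which favours dense structures like the band. Avoid Tris and glycine, which consume the ester.

2. Stain with 10 µg/mL for 60 to 90 minutes at room temperature, diluting just before use. Keep the remaining stock as single-use aliquots in anhydrous DMSO at −20 °C.

3. Wash three times in PBS with 0.1% Tween, add Hoechst and expand fully.

4. Take z-stacks with a water objective if you have one. Score parasites seen side-on, using line profiles across the band, because axial resolution is worse and top-down views superimpose the two sides.

Also stain a spare piece for 2.5 hours with the same concentration in 3% BSA/PBS. In Plasmodium-infected red cells, this makes DyLight 488 outline host and parasite membranes rather than dense structures. It may not transfer to Cryptosporidium or other dyes, so compare boundaries with the PBS piece before scoring from it.

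BODIPY ceramide is the more established option if you need the membranes around the parasite, at about 2 µM overnight. However, it depends on lipid preservation, which is unreliable after hot SDS unless you fixed with some glutaraldehyde. The FL version would also need your green channel, while TR overlaps your 568. WGA is useful for surface glycans, but won't reliably mark the boundary beneath the parasite. I wouldn't reorder either for this.

If you miss the deadline, try the old ester on a spare gel piece in plain PBS. If the parasites are bright and the band is crisp, it's fine to use.

Bear in mind that the band lies on the host side of the interface, and fourfold expansion gives roughly 70 nm lateral resolution on a confocal, too little to separate closely apposed membranes. Include an "at the interface" category, and check channel alignment with multicolour beads, since a small chromatic shift could put your protein on the wrong side.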